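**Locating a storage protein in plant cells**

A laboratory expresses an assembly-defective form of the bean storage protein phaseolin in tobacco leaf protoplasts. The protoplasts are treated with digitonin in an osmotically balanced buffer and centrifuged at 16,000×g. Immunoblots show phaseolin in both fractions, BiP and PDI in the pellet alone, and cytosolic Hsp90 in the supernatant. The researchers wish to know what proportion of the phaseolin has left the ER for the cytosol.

Small transport vesicles and membrane fragments remain suspended at forces that sediment bulk ER. Their contents appear on a blot just as cytosolic proteins do. Because BiP and PDI largely reside in the ER, they can be undetectable in a supernatant that still carries vesicle cargo. The first supernatant thus sets only an upper bound on the free phaseolin extracted.

Begin by titrating digitonin to release Hsp90 without releasing ER residents. The mammalian starting point is 0.01% for 10 minutes on ice, with about two million cells in 100 µl, and it needs adapting for protoplasts. Centrifuge at 16,000×g for 10 minutes at 4°C, and retain the pellet and a sample of supernatant.

The decisive step is to centrifuge the remainder at 100,000×g for 30 minutes at 4°C. Blot every fraction. The final supernatant should contain Hsp90 and lack BiP, PDI and a vesicle marker. ERGIC-53 serves in mammals, but plants require a validated substitute, such as a cycling p24 protein.

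Then test accessibility in both supernatants. Add trypsin without detergent, initially at 0.3 mg/ml for one hour at 4°C, and confirm digestibility in a parallel tube containing Triton X-100. Phaseolin that sediments at high speed and is digested only with detergent is enclosed. Detergent-free immunodepletion, controlled with an irrelevant antibody, offers an independent test.

After correcting for cell equivalents, calculate:

Soluble cytosolic fraction = final supernatant / (final supernatant + low-speed pellet + high-speed pellet).

This omits cytosolic aggregates and protein bound to membrane surfaces, which can be examined by protease protection and flotation. A claim of retrotranslocation also needs evidence of earlier ER entry, such as signal peptide cleavage. If proteasome inhibition was required, the value describes accumulation under that treatment.

The correction may be slight or may remove the entire signal. Support for it comes from qualitative blots in one mammalian line, so its size in plants must be measured directly.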